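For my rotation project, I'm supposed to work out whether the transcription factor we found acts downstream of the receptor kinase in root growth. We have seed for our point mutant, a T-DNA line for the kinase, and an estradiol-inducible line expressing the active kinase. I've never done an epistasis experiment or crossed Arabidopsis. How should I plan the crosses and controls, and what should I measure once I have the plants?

The key experiment is to cross the inducible kinase into your transcription factor mutant and ask whether estradiol still changes root growth. If the factor is required downstream, the response should shrink or disappear. First, confirm that the inducible line has a root phenotype, and find out whether your point mutation is a loss of function by comparing it with a null, ordering one now if needed. A weak allele can leave a partial response, while a protein stuck repressing can block it and still be recessive. Suspect interference if the point mutant is worse than the null, and check whether knocking down the mutant gene eases the phenotype.

Allow five to six months to reach F3 seed:

- Check that the lines share an accession, and set up genotyping, with three-primer PCR for the T-DNA and dCAPS or sequencing for the point mutation.
- Cross the point mutant, and the null when you have it, to both kinase lines, using the factor mutant as the mother. Emasculate closed buds just showing white, remove neighboring flowers, and pollinate that day or the next. Do about ten per cross, leaving one unpollinated to check your technique.
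- Genotype the F1, let it self, and screen about 100 F2 plants per cross. One in sixteen will be double homozygous if the loci are unlinked.
- Keep siblings with the wild-type factor as controls, and identify homozygous inducible lines by uniform resistance in the F3.

Grow seedlings vertically on half-strength MS for five days, then transfer to 5 µM estradiol or solvent alone. Compare wild type, each factor mutant, and the inducible line in each background. Mark the root tips and measure new growth over three days, using about 20 seedlings per group across several plates, in three experiments. Test the genotype-by-treatment interaction, and measure meristem and mature cell length to see what changed. Check kinase induction in every background, because transgene silencing mimics suppression.

For the T-DNA cross, compare wild type, both singles and the double. A double no worse than the stronger single supports a shared pathway, while additive defects suggest parallel ones. If the factor's null suppresses the kinase mutant's defect, the kinase may normally relieve repression by the factor.

Sow the parents now, in two batches a week apart. If your rotation is short, meanwhile test whether kinase induction changes the factor's targets by qPCR.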